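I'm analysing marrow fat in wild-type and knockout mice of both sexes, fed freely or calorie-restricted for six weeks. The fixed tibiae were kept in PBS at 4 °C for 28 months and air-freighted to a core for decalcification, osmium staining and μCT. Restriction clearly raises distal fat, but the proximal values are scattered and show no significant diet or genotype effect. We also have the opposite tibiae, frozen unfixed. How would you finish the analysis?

Hold off on concluding that the proximal marrow did not respond. After such handling, the proximal cortex may have ruptured and released enough marrow to erase a strong effect. Your distal result cannot exclude this, because that region is spared.

1. Most importantly, review all cross-sections blind, without contours and with the cortex visible. Score a rupture where a broken wall accompanies missing or extruded marrow. Weak staining alone is insufficient.
2. Tabulate ruptures by sex, genotype, diet and batch, since uneven damage can also invent differences.
3. Within matching groups, check whether ruptured bones have less proximal and total fat than intact ones but similar distal fat.
4. Using one threshold, repeat the proximal and total analyses on intact bones. Retain undamaged distal regions if step 3 supports it. State each region's sample size and display ruptured bones separately.
5. Where a group lacks intact bones, present its proximal and total values as lower bounds.
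6. Measure Adipoq and Fabp4 by qPCR in the frozen tibiae as a rough independent check.

Describe storage and flight as suspected causes only, because neither is established.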